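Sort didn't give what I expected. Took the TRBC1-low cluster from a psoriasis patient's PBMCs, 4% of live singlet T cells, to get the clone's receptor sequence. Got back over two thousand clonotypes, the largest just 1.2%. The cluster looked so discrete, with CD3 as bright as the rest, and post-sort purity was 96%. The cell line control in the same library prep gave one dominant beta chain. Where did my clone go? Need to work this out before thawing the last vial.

Most likely there was never a clone in that gate. Staining for TRBC1 alone commonly produces a spurious dim cluster, even in benign samples, and it can look convincingly discrete. Your purity and cell line control argue against a failed sort or prep, and 4% contamination couldn't bury a dominant sequence. TRBC1 only suggests clonality in a population defined by other markers, since cells picked for their TRBC1 level will always look uniform.

My first bet is therefore ordinary polyclonal T cells with artefactual dim staining. The cause is uncertain, but staining TRBC1 and TRBC2 together resolves such cells by isoform. Check compensation too, and see where the cluster sits relative to the main negative population. Next are gamma delta cells, which fit the frequency, have bright CD3, lack TRBC1 and can carry diverse beta rearrangements. A real clone missed through primer mismatch comes a distant third, and mainly if you used multiplex V primers.

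Your existing data should separate these. Backgate onto CD4 and CD8, since mostly double-negative or CD8-dim cells suggest gamma delta, as would a poor yield of productive beta reads. Abundant productive reads suggest ordinary alpha beta cells, probably TRBC2 cells if they use almost entirely TRBJ2. Then regate without TRBC1, looking for altered CD2, CD5, CD7 or CD26 if you stained them, and ask whether any such subset is above 85% or below 15% TRBC1-positive. A dim one is indeterminate until dual stained. If nothing stands out, keep the vial frozen, because psoriasis alone gives no reason to expect a clone.

If you do find a candidate, rehearse on healthy PBMCs with a viability dye, TCR gamma delta, both TRBC antibodies and a TRBC1 fluorescence-minus-one control. Then confirm that over 85% of the candidate cells express one isoform, sort on the aberrant phenotype, collect normal T cells for comparison, and use 5′ RACE or paired single-cell sequencing to avoid V primer bias.

If the underlying worry is cutaneous lymphoma mimicking psoriasis, test lesional skin first, as blood is often negative in early disease. You can then search your existing reads for any dominant skin sequence without thawing anything.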